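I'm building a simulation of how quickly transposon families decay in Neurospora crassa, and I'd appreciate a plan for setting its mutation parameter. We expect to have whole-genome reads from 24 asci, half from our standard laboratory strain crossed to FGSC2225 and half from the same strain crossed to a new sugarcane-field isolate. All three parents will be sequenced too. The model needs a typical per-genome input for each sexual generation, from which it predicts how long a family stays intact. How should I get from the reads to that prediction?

Estimate the input for each parental genome before combining anything. Decay in your model will be driven by repeat-induced point mutation (RIP), and the FGSC2225 genome shows very little of it even with a proficient partner. Expect about 5 point mutations per cycle there, against a proficient average of about 135. Averaging that cross would roughly halve the proficient rate and make your families appear to last about twice as long.

1. Call new mutations in each ascus, removing variants already present in either parent.
2. Assign each mutation to the genome in which it arose, using linked differences between the parents. This matters most, since one active parent can fill the progeny with RIP mutations.
3. Identify duplicated sequence in each parent and check its coverage. Scarce or poorly mapped repeats could lower a count.
4. In the well-covered duplications, count clustered C-to-T or G-to-A changes for each parent across all its asci.
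5. Set aside any genome that contributes almost none. Judge the field isolate on its own data, since FGSC2225 doesn't predict other wild strains. Keep a parent with clear RIP and a merely lower total, because proficient strains vary widely.
6. For each proficient parent, divide its own mutations by the number of asci to which it contributed. Do not halve the result. Make sure the simulation uses the same per-ascus convention before it distributes mutations to spores.
7. Average those proficient rates for the central input, and use the individual values for sensitivity runs. Apply the share of mutations falling in repeats to your simulated families.

Run the decay predictions with that input, describe them as applying to proficient backgrounds, and tabulate any excluded genome separately.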